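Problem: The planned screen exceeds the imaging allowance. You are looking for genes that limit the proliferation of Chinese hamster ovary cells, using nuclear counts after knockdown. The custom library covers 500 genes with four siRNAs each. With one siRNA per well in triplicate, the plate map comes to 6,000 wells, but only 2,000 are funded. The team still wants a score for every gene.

The telling detail is that the team needs only one score per gene. Separate wells reveal what each sequence does, which matters for validation or seed analysis, but their average may be no more reproducible than a single pooled well. Triplicates also leave the main error, sequence-specific bias, untouched.

To fix the layout, mix each gene's four siRNAs equally to a final total of 20 nM and screen twice independently. This takes 1,000 wells. Convert counts to log2(count + 1). Within each plate, subtract the library wells' median and divide by 1.4826 times their median absolute deviation, assuming most genes are inactive. Sort on the mean of both runs. Use the freed capacity for additional sequences, best candidates first, since matching duplicates can share an off-target effect.

Some laboratories do better with singles, and the support for pools is narrow. Before mixing the whole library, replicate both layouts equally on a sample of genes. Correlate each against the mean of independently designed siRNAs from another supplier. Retain pools unless bootstrapping over genes clearly favors singles.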